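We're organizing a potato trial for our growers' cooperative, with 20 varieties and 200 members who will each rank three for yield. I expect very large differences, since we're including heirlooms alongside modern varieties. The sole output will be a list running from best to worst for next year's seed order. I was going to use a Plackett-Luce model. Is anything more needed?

Plackett-Luce is fine for this. Wide differences cause trouble when you estimate the genetic standard deviation from ranks in two stages, which tends to come out low with limited replication at about twice the residual standard deviation or more. Your list needs only the order, and wide differences make that easier to get right.

Assign each variety to 30 members in randomized, overlapping sets of three. A Thurstonian model would give a similar order, so there is no reason to switch. Fit your model, sort the varieties by estimated worth and circulate the list.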